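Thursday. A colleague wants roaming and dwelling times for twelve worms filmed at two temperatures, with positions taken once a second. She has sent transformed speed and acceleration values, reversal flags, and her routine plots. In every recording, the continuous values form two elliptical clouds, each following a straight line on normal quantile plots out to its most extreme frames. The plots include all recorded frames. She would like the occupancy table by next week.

What could go wrong with an ordinary Gaussian hidden Markov model? The danger in movement tracks is a heavy tail. A frame lying far from both states can favor one so enormously that it forces a switch, and long bouts break into scraps. If that were possible here, I would use Student's t emissions with pooled covariance and a fixed switching penalty.

But her quantile plots stay straight to the very ends, in every recording, with nothing left out. The outliers that cause the trouble aren't there. Gaussians describe these values, so I'll use them.

I'll set up two states, each with a bivariate Gaussian for speed and acceleration and a probability for the reversal flag. Starting from the two cloud centers, I'll fit means, covariances, reversal probabilities and transitions by Baum-Welch. Averaging each worm's forward-backward state probabilities then gives its occupancy.

For the table, I'll use the same state definitions at both temperatures and treat worms as the replicates. I'll also fit them individually, in case temperature changes how fast they move within a state.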